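Staining for the surface protein CD11b is meant to pick out microglia, the brain's immune cells. When mouse microglia develop without the actin regulator Arp2/3, some lose much of this protein, for unknown reasons, and routine selection risks discarding the most altered. A label can thus fail in the very condition under study.

Consider a worked case.

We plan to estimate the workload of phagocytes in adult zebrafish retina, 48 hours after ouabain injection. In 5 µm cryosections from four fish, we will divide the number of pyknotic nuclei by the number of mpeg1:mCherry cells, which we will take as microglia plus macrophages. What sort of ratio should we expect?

The denominator depends on cells displaying a label amid upheaval, and any that fail to display it drop out of the tally. Here the lesion corresponds to the deletion, and mCherry to CD11b, although the mechanisms may differ. Expect an inflated ratio, making each phagocyte seem more burdened than it is.

The reporter marks essentially all leukocytes in healthy retina, but misses many apparent macrophages at 24–72 hours, perhaps through delayed or reduced expression. Build the denominator from every intact nucleus surrounded by L-plastin staining, whether red or not. Because L-plastin also labels other leukocytes, stain neighbouring sections for Mpx, expecting few neutrophils, and with H&E, looking for irregular, vacuolated cells containing debris.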